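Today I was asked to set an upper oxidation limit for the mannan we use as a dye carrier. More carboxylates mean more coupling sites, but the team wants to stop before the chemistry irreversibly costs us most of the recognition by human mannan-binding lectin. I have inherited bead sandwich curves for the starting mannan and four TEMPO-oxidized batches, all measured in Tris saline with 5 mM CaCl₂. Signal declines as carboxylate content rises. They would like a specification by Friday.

These curves could make me set the limit too low. Even in huge excess over carboxylates, 5 mM calcium can understate oxidized mannan's relative binding, and 30 mM or more can restore some of it. With no correction factor available, I need to titrate every batch alongside native mannan at 5, 30 and 100 mM, holding calcium constant throughout each assay. I will divide oxidized by native concentration at equal unsaturated, blank-corrected signal. The limit should rest on the gap left where that ratio plateaus, with more levels added if necessary.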